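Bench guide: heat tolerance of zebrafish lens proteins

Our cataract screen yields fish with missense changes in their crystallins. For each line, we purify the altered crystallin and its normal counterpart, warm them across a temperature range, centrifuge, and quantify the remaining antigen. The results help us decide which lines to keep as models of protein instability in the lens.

1. Prepare each crystallin at 250 μg/ml in buffer alone and in 30% Ficoll. The lens is densely crowded, and a mutant that behaves normally when dilute may aggregate more readily there.
2. Warm all four sets simultaneously so that their treatment is identical.
3. Find each half-loss temperature against chilled controls in the same medium, because Ficoll can alter recovery.
4. Compare mutant with normal within each medium. A larger shortfall in Ficoll suggests sensitivity to crowding, so never discard a line on buffer results alone.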